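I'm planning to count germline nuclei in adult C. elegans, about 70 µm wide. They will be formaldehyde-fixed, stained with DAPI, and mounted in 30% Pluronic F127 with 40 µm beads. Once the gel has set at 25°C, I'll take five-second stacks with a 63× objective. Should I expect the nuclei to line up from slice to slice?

You have a specimen lightly held in a narrow gap, an arrangement in which a little spare clearance can allow a surprising amount of motion. That requires something to drive the motion, however. In living adults it is muscle, working against the gel and friction from the glass. They can manage about 24 µm in five seconds with your beads, dropping to 1–2 µm when 30 µm beads flatten them to around half their width. Labs disagree somewhat on this, so check it if you ever move to live imaging.

Your worms will be fixed, so there is no muscular effort for the glass to resist, and the set gel will stop them floating about. Expect the slices to line up. Keep the 40 µm beads and collect your stacks as planned.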